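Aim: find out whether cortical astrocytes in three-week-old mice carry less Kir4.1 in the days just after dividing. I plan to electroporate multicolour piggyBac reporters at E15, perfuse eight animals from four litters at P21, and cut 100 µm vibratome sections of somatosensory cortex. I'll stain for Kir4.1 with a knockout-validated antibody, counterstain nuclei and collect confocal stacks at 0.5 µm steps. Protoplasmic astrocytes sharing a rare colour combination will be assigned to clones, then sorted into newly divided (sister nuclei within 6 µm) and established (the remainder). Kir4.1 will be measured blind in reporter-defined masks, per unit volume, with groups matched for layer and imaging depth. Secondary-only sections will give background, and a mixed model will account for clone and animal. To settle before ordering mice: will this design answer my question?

Everything here depends on knowing when a cell divided, so let's trace what each measurement tells us. PiggyBac integrates into the genome, which means the label from E15 survives repeated divisions, and rare colour combinations give us reasonable evidence of shared ancestry. Antibody specificity is covered by the knockout validation. Uneven staining through 100 µm sections could bias intensity, but matching imaging depth and layer largely deals with that.

The harder step is treating nuclei within 6 µm as a sign of recent division. Colour tells us that two cells are related, and distance tells us where they sit, but neither gives us a date. Cortical astrocytes do most of their local dividing in the first postnatal week or so, and very few are still cycling by P21. Sisters can also remain side by side long after mitosis. Our close pairs could therefore be mostly cells that divided two weeks earlier and never separated, while recent daughters that moved apart would be counted as established.

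That could mislead us in either direction. Mixing old cells into the new group would dilute a real dip in Kir4.1. Alternatively, close pairs might differ in territory or in the proportion of cell body to fine processes, changing Kir4.1 per unit volume regardless of age. A mixed model cannot repair groups that measure the wrong thing. We need an independent time stamp, and because division is rare at this age, we also need to know whether enough stamped cells will carry reporters.

I am fairly sure that the design risks answering a question about spacing rather than recent division, so I would make two changes. First, we give EdU daily from about P17 to P20 and define newly divided astrocytes by its incorporation, comparing them with matched EdU-negative cells. Second, we pilot one litter before ordering the rest, and if doubly labelled astrocytes are too scarce, we move labelling and collection earlier, accepting that the answer then concerns younger mice.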